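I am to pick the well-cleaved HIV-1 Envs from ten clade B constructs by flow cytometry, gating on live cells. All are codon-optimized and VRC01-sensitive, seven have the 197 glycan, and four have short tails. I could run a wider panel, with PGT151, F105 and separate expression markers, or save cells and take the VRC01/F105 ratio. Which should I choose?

Sticky dead cells would be the usual fear, but the gate removes them. What bothers me is trusting one patch of a surface that varies between samples. If something bulky sits over the patch, plenty looks like little. Lipids spotted on a membrane can lose their binding signal when blocking protein goes on first, possibly because it covers their heads.

My bulky neighbour is the glycan, which can shield the CD4 binding site. The ratio could become background over background, costing me good candidates among those seven.

So I will take the wider panel. An abundant, cleaved Env can hardly stain with VRC01 despite being neutralized by it. I will gauge expression with both 2G12 and PGT121, since either epitope can be missing, and divide mock-subtracted PGT151 and F105 signals separately by that marker's signal. Envs high for PGT151 and low for F105 stay in.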